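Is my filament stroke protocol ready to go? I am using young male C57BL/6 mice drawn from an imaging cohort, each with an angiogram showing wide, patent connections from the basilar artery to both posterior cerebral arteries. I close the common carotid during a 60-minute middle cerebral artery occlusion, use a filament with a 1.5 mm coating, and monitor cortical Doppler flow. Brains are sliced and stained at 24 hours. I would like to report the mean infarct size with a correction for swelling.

Yes, you can proceed with your usual operation. Carotid closure causes trouble when the posterior cerebral artery lacks its basilar connection and must rely on carotid blood. That applies to around half of unselected C57BL/6 mice, in which closure can add hippocampal and thalamic infarcts and roughly double the lesion. For such animals, you would keep the carotid open, temporarily tie the pterygopalatine artery, and use a short coating.

Your angiograms, however, show that every mouse has the basilar supply. The posterior artery has its own source when you close the carotid, and your coating is already short, so there is no reason to redesign the surgery.

Look for a Doppler drop above 80%, and adjust the filament if you don't get one. For each brain, take contralateral hemisphere volume minus surviving ipsilateral volume, divide by contralateral hemisphere volume, and multiply by 100. Report the mean and standard deviation, and state how the mice were selected.

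Evidence on posterior involvement is limited and differs among labs, so check the hippocampus and thalamus as you measure your slices.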